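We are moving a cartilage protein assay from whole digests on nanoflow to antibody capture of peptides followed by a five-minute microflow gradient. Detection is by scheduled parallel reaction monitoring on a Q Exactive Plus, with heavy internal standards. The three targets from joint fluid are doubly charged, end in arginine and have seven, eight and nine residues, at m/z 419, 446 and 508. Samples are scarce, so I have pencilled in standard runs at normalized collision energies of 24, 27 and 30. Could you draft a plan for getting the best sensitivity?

I would move your search much lower. Antibody capture and faster chromatography do not change how these ions fragment. For two charges, direct collision energy (CE) is approximately the normalized value (NCE) × (m/z ÷ 500) × 0.9. Your three runs would thus cover only about CE 18-23 for the smallest target, whereas such peptides usually do best at 10-12. The likely explanation is that a mobile proton lets them cleave easily, and additional energy destroys useful fragments.

1. Enter the energies as direct CE, using the same value for each light and heavy pair. Expect 10-12 for m/z 419 and 446, and around 12-14 for m/z 508.

2. Make the first injection at 10, which is as low as the instrument allows. Inject the same amount at 12, 14 and onward until every target has clearly lost signal.

3. Chart the areas of each peptide's ten or so strongest fragments, separately and added together. The two smaller peptides may go downhill from the first point. That does not mean the series failed. Report the maximum as being at the instrument limit, because you cannot see whether a lower value would be better.

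4. If you also want to explore NCE, give it a separate series. The conversion is too approximate to substitute for measurement.

5. Examine the fragments in captured material from pooled joint fluid. Even after enrichment, the strongest ion may suffer interference. Pick a clean quantifier, reset CE from its individual curve, and make sure the qualifiers still support ion ratio checks.

6. Run the finished method and NCE 27 in triplicate before committing your scarce samples.

These ranges rest on a small number of peptides and a single instrument, and an occasional short peptide wants more energy, so let your curves decide. Do not carry the numbers over to lysine-terminated, modified or triply charged targets that you add later.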